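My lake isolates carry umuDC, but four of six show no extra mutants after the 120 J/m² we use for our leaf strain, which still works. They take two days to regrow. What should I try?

Try lower doses first, and treat those four as inconclusive until you have. The two-day regrowth suggests that 120 J/m² is killing nearly everything, which can hide a strong response because mutants must survive to be counted. Leaf bacteria are often much more UV tolerant than lake isolates, so your working control doesn't rule this out, and strains carrying umuDC can still be UV sensitive.

Run 0, 2, 5, 10, 20, 40, 80 and 120 J/m² on thin, clump-free suspensions of growing cells in buffer, with the leaf strain as a control. Plate immediately for survival, and look for mutants across the series, including doses that kill little, since the best dose is hard to predict. Go lower if the lowest dose still kills heavily or responds best. Keep the cells dark afterwards, since photoreactivation removes the lesions you need.

If survival at 120 J/m² is good, they may simply be slow growers that need longer to express resistance. Allow three or four doublings before selection, and incubate the plates longer. Check also that you're plating enough cells, around 10⁸ to 10⁹ for rifampicin, because zero colonies on both treated and untreated plates tells you very little.

If the response stays flat even at low doses with good survival, try a second selection marker and check that umuDC is intact, with a plausible LexA site upstream. RT-qPCR for umuC and recA after UV will show whether it's induced. Carrying the genes doesn't guarantee UV mutability, so some of the four may be true negatives.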